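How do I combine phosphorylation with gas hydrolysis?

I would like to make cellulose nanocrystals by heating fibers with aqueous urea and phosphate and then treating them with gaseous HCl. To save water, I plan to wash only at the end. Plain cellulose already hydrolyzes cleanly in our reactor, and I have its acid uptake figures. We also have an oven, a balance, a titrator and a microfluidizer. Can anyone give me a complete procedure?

Most people would dry the mixture overnight, see a white solid and load the reactor. That solid probably retains more than half its urea, and it blackens almost instantly in HCl gas at room temperature. No wash reverses this. The oven stage must last until urea and its labile products have decomposed, so step 3 matters most.

1. Combine cellulose, counted as anhydroglucose, with phosphoric acid, monosodium phosphate and urea in water at a molar ratio of 1:0.5:0.5:4.7. Note the total dry solids without hydration water.

2. Cure in a ventilated oven at 105 °C, setting aside about 72 hours. Higher temperatures save time but damage more cellulose.

3. Plot mass divided by initial dry solids as you go. After drying, it drops linearly until around 36 hours and tails off until around 55. Finish when it is nearly level, just above 1 − (urea mass / initial dry solids), roughly one half. Slight surface browning is normal, but heating indefinitely drives off ammonia and acidifies the solid.

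4. Blend the product and leave it in room air to gain about 6% moisture. Expose a small sample to HCl, and cure the rest further if it turns black.

5. Apply about 1.1 bar HCl for four hours. Phosphate consumes acid, so allow for 0.17–0.30 g retained per gram of cellulose instead of the usual 0.07–0.08 g. The color should barely deepen.

6. Purge the gas, suspend the solid and neutralize to pH 6.5. For titration, displace ammonium with 1 M HCl. Wash to below 50 µS/cm and microfluidize.

7. Verify the titrated charge by elemental analysis, since high charge blurs endpoints.

The residue level that causes blackening is unknown, and these times reflect a single recipe, so trust your own weighings. Washing before gassing should also prevent it, but that remains untested.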